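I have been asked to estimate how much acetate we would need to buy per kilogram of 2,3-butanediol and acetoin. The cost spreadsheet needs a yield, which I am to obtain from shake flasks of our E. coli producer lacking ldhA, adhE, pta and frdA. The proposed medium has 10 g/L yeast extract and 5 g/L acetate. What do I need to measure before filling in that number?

Yeast extract accounts for virtually all this strain's aerobic diol output. A raw yield would make acetate look cheap to convert, while a corrected one would be too near zero to budget from.

I therefore need defined medium with 5 g/L acetate, vitamins and a one-time starting supplement of 0.88 g/L aspartate. Some background persists, so I will subtract matching acetate-free flasks. Acetate consumed divided by net diols then gives kilograms needed per kilogram of product. I will put that ratio in the spreadsheet and cost the aspartate and vitamins separately.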